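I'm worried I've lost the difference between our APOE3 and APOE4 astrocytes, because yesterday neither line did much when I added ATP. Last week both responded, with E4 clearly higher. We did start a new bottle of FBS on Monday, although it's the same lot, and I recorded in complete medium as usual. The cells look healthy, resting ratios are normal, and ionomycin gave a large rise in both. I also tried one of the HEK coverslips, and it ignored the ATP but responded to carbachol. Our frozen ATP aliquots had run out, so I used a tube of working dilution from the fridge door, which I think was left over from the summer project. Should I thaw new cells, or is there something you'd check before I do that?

Don't thaw anything yet, because that old ATP is the likely culprit. Dilute ATP can degrade over months in the fridge, and your HEK cells ignoring it while responding to carbachol points the same way.

Make a fresh 100 mM stock from powder, adjust it to about pH 7, and freeze single-use aliquots at -20°C. Dilute it in your recording medium just before use, then compare old and fresh ATP at your usual dose on separate HEK coverslips. If fresh works, repeat E3 versus E4. Yesterday's run tells you nothing about their difference.

If fresh ATP also fails, try it in HEPES-buffered saline, since serum enzymes break down ATP. Go back to complete medium for the genotype comparison, though, because removing serum can raise E3 peaks to E4 levels in immortalized lines. The new bottle is unlikely to matter unless it was handled differently, such as missing heat inactivation. I'd thaw only if HEK responds and the astrocytes still don't.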